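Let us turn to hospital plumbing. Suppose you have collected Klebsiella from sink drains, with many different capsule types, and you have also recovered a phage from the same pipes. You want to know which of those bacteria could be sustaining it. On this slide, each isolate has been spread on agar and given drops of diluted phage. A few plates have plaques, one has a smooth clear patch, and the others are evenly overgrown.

Most people would count only the plates with plaques, but that can overlook hosts that support the phage in liquid. Growth curves can overlook them too. This happens in Acinetobacter baumannii, though for Klebsiella you would need to check. Give each doubtful isolate about 10^4 PFU/ml in broth and grow it for three days, with two hundredfold transfers. Then filter, and count on an isolate that does show plaques. Your inoculum has been diluted beyond detection, so if phage-only and bacteria-only tubes give nothing, plentiful plaques mean the phage reproduced.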